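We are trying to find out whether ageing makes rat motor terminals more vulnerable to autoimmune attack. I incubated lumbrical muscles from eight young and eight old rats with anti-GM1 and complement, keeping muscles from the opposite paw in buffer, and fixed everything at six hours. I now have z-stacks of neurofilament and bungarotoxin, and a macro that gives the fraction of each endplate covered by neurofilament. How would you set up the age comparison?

I would base it on branch shape. A recently injured axon can leave its neurofilament scattered across the endplate, covering nearly as much area as before. Your macro could then return similar values for both ages even if one suffered far more damage.

This concern rests on limited mouse work, so inspect a few exposed and buffer muscles first. If injury simply clears the stain, coverage will serve. If pieces remain, set scoring rules using buffer muscles of both ages, since old junctions can be irregular anyway.

With age and exposure concealed, choose at least 100 endplates per rat per condition from the bungarotoxin channel. Scroll through each stack and record the neurofilament as continuous, fragmented or absent. Calculate 100 × continuous / all selected endplates, giving fragments no credit however much area they occupy.

Subtract each rat's exposed value from its buffer value and compare those drops between ages. Report the three categories, obtain a second blinded reading, and check that antibody deposition is comparable. Describe any difference as acute cytoskeletal injury, because terminals might recover.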